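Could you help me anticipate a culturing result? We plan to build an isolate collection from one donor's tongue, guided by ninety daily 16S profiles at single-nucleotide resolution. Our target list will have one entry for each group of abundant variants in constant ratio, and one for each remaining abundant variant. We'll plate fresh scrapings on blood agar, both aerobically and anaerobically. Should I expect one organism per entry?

Losing the anaerobes would be the usual concern, but your fresh samples and anaerobic plates provide for them.

I'm less sure of the list, which uses synchrony to decide what belongs in one body. Independent bodies can be synchronised by a common environment, while parts of one kind of body can seem to drift if its versions contain them in different proportions.

On the tongue, different genera can track within counting noise, probably because they share a microhabitat or need each other. You would tick off their entry after isolating one and never pursue the other. Conversely, you could spend weeks hunting for a second organism that is really another gene copy in an isolate you already have.

So don't count on a one-to-one match, although nobody can give you an error rate. Steady ratios don't prove that variants share a cell, and slowly wandering ones don't disprove it. Before plating, classify both members of every strongly correlated pair against an oral reference, and search them against whole genomes of both taxa and close relatives. Make two entries when each fits its own taxon but misses the other's genomes by well over the roughly 1% seen among copies. Make one when tight partners occur exactly at separate loci in a single genome. Mark other close pairs as unresolved until you have sequenced your isolates.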